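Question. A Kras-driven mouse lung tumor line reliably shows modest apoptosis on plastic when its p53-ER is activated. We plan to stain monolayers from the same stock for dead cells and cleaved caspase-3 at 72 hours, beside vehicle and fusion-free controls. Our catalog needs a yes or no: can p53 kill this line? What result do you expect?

Model answer. A single artificial condition can conceal a response, much as rich medium conceals a mold's need for a regulator of its metabolites. Indeed, p53 restoration can kill lung tumor cells in Matrigel while only arresting them on plastic. Labs disagree on this, so a negative monolayer result needs checking in 3D.

To spoil a yes-or-no answer, however, the concealment must be complete, and this line already dies on plastic. Additional death in a gel could not turn yes into no.

Expect a positive result, and use the monolayers as planned. Enter yes when both stains rise above vehicle and the fusion-free cells are unaffected.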